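Count the participants who always choose hard

In some samples doing a grip task that offers an easy squeeze or a hard one for small sums, about a quarter of mostly medicated patients with depression or schizophrenia choose hard on every trial, roughly three times the share of healthy controls. In depression, this subgroup largely accounts for patients choosing hard more often than controls when it pays nothing extra. The usual comparison of group averages would lead you to read this as greater willingness to work among patients generally.

Without these participants, the low-reward difference is no longer significant, and depressed patients' smaller rise in hard choices from low to high reward falls just short of significance. The remaining depressed patients choose hard less often than controls at high reward. A masked deficit is the likely explanation, since across groups anhedonia goes with modestly fewer hard choices at high reward even with everyone included. However, removing more top scorers from one group lowers its average automatically, so exclusion itself could create the deficit.

Why people always choose hard is unproven. It could reflect a patient trait, such as a simplified decision rule, or just a squeeze that is too easy.

In schizophrenia, the same share of always-hard responders does not bring a significant difference from controls at any single reward level, with or without them. However, the group-by-reward interaction is significant only when they are included. In at least one other schizophrenia sample on the same task, they are reportedly no more common than among controls. With other effort tasks, allow for the pattern without assuming it.

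By default, count always-hard responders in each group and run your comparisons with and without them. Do the same for symptom correlations. This is a workable way to see which conclusions depend on the subgroup, but it does not tell you which analysis is closer to the truth. Exclusion costs power, and whether a mixed model handles the subgroup adequately is unproven.

Results differ between labs, so check this in your own data. Compare the counts, then both analyses' estimates and confidence intervals for low reward, high reward and the change between them. If always-hard responders are rare and balanced across groups, and the estimates barely move, report the counts and keep the full-sample analysis. If they are common or unbalanced, or the estimates move, report the rates and both analyses, and treat any deficit that emerges only after exclusion as provisional.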